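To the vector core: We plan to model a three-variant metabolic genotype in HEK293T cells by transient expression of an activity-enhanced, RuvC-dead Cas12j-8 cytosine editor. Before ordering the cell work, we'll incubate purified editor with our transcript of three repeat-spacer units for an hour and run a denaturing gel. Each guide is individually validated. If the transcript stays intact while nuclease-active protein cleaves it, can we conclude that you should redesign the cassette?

Thank you for sending this ahead. Your decision uses a cell-free assay to accept or reject something intended for cells. A screen like that discards good designs whenever the cellular outcome doesn't depend on the activity being screened.

An intact band is what we would expect, because Cas12j needs RuvC to process arrays in vitro. Treating it as a failure would probably cost you a usable cassette. In HEK293T cells, this editor achieves about the same editing from plain three-spacer arrays as from single guides, and reportedly remains efficient without a 3′ HDV ribozyme. The evidence is limited, and how the guides become functional is unknown, so good editing would not contradict your gel.

We suggest letting a transfection decide. We will clone your three units directly between U6 and the terminator, without tRNAs or ribozymes. Please send the single-guide plasmids so that we can test them separately and pooled, holding editor and total guide DNA constant. If the array matches the pool within replicate variation, use it for your model. We would add processing elements only if it falls behind in cells.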